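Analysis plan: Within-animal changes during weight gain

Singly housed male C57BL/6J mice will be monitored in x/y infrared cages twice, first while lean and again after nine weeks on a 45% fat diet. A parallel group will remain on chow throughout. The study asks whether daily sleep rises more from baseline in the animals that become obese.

Sleep will be scored from EEG/EMG at both visits, with the two groups housed alike. Gaps between beam breaks will not serve as the endpoint. Although valid at the lean baseline, such scoring fails to recover the one to two additional hours that these mice sleep daily once obese, so a flat trajectory would not demonstrate unchanged sleep. Subtracting each animal's baseline does not repair this.

Beam counts will be presented as locomotor activity, by lighting phase and per day. The primary test will compare the groups on each mouse's change in EEG-scored sleep per 24 hours.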